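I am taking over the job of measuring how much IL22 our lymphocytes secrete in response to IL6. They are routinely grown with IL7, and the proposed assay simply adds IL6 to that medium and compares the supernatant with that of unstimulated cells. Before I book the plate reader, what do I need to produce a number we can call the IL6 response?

I first need to find out whether IL7 contributes. In mouse EL4 cells it increases IL6-induced IL22, even though they grow without it and make no IL22 in response to it alone. Subtracting an IL7-only well can't remove something that appears only when IL6 arrives. For other lymphocytes, and for cultures long accustomed to IL7, the answer isn't in yet.

If the project allows, I'll start with EL4 to get a workable IL7-free baseline, confirming that they stay healthy and respond to 50 ng/ml IL6 alone. The real check must still be in our cells.

1. I'll wash them and assign vehicle, IL7 at our maintenance dose, 10 ng/ml IL6 or both. For EL4, I'd use 5 or 10 ng/ml IL7.
2. I'll include a positive control for IL22 induction with IL7 and without it.
3. I'll count viable cells at 24 and 48 hours, since having more cells could by itself raise the total.
4. At both times I'll measure IL22 by calibrated ELISA. A nonlinear reporter could make simple addition resemble synergy.
5. I'll divide IL22 by viable cell number and compare IL6 minus vehicle against both minus IL7.

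If I find an interaction, my first move in later experiments will be to wash IL7 out and restore it to one arm.

Is that sure to work? No. I don't know how completely washing removes IL7's influence or how much viability it costs, so I'll watch the counts and positive controls.

If the cells stay healthy and the per-cell effects agree, I'll keep IL7 constant at that dose and subtract its per-cell baseline. If the effect is greater with IL7, I'll run and report both arms. If the cells fare badly without it, I'll keep it and describe the IL6 response as conditional on IL7.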